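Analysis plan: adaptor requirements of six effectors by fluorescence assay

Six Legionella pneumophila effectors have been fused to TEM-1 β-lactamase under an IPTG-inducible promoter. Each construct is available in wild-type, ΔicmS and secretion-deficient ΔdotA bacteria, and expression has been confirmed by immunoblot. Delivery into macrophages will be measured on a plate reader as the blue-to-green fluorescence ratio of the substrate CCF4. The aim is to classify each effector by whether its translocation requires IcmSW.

The decisive choice is to infect with late exponential bacteria. In ΔicmS cells entering stationary phase, ClpAP destroys the coupling protein DotL, lowering export even of effectors that need no adaptor. Conventional post-exponential cultures could therefore make all six look dependent, whichever reporter is used. Matching phase and expression would not help, because the wild type keeps its DotL. Younger cultures are suitable because Dot/Icm is already active and IPTG supplies the fusion.

1. We will sample wild-type and mutant cultures hourly from early exponential into stationary phase, record density on our own spectrophotometer, and blot equal cell amounts for DotL.
2. We will induce in early exponential phase for about 2.5 hours, using an IPTG concentration that gives comparable, detectable fusion levels. This duration has not been optimized, so expression will be checked by blot.
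3. We will harvest while density is still rising and mutant DotL matches wild type, starting induction sooner if necessary. We will not wait for motility.
4. We will wash the bacteria, spin equal numbers onto macrophages, infect for one hour, load CCF4 and read fluorescence. RalF and SdeA fusions will serve as independent and dependent controls in both strains.
5. With signals in the assay's linear range, we will calculate relative export as (ΔicmS signal − ΔdotA signal) / (wild-type signal − ΔdotA signal).
6. We will classify effectors only when RalF is near one and SdeA is far lower. A candidate with consistently low relative export will then be called dependent. If RalF falls despite equal expression, we will repeat with an earlier harvest. RalF will also define the window if no DotL antibody is available.

The size of the stationary-phase bias is uncertain, so we will estimate it by assaying RalF at both phases. If further confirmation is needed, overproducing DotL should relieve a defect caused by its loss.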